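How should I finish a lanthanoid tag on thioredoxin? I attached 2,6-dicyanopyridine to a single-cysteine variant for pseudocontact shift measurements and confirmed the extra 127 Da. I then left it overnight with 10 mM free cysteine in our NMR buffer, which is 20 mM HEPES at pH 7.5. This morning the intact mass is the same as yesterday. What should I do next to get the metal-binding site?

An unchanged mass arises when dilute cysteine meets this conjugate without salt. The condensation is far slower than related cyanopyridine ligations suggest. Adding salt alone will probably convert just one nitrile overnight, so raise the cysteine too.

Incubate 50 µM protein with **0.5 M cysteine and 300 mM NaCl** in 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. The salt effect's size may vary between proteins, so confirm a further 208 Da, meaning both nitriles have reacted, before returning to NMR buffer.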